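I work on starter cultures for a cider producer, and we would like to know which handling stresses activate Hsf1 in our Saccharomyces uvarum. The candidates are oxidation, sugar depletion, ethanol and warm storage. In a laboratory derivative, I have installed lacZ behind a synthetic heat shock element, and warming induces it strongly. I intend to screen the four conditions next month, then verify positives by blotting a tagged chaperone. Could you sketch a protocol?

Make the tagged strains now and use them from the start. In S. cerevisiae, a synthetic heat shock element (HSE) reporter can register peroxide while largely missing glucose starvation. Tagged Hsp26 and Btn2 can show starvation while largely missing peroxide, even though heat induces all three well. Your two-stage design could thus dismiss both oxidation and sugar depletion. Results differ between laboratories and may not carry over to your species, so establish the pairings yourself.

1. Fuse GFP to the native HSP26 and BTN2 counterparts in separate strains. Quantify their bands against actin, and quantify lacZ as activity per milligram of protein.

2. Use growing cultures at OD600 0.2-0.8. A dense starter may have high resting Hsp26 and a blunted heat response.

3. Verify heat induction in each strain. The S. cerevisiae shift is 30°C to 42°C for 20 minutes, but your yeast prefers cooler conditions, so begin with the shift that already works for you.

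4. Put most of your effort into a full grid of reporters and stresses, with several doses and sampling times. Model oxidation with peroxide up to millimolar levels. For depletion, move cells into 0.05% glucose and controls into fresh 2% glucose, then watch for a small rise over several hours.

5. Divide each stressed reading by its identically handled control, and repeat with independent cultures. Adopt for each stress the reporters that reliably go up.

6. Carry a stress forward even when just one reporter responds. If ethanol leaves all three unchanged, say only that you could not detect activation.

7. Verify candidates by disabling the HSEs in the promoter that responded and seeing whether induction drops. Native chaperone promoters also take signals from factors such as Msn2 and Yap1.

8. If you later examine deletion strains, install the panel in each and use the adopted reporter. Include a second stress to prove that it functions, remembering that some deletions remove the heat response itself.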